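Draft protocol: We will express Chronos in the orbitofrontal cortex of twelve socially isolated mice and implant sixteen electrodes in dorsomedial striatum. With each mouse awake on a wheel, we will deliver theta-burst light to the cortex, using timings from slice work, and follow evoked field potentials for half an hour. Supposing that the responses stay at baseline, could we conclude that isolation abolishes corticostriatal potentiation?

Comments: That inference takes an effect established in one preparation as the normal outcome in another. A borrowed treatment may do nothing in its new setting, and then healthy subjects look impaired too.

Slice plasticity protocols work in some awake preparations and fail in others, for unknown reasons. In this pathway, theta-burst and 5 Hz stimulation can leave ordinary mice near control levels, whereas minutes of 60 Hz strongly depress responses. You could therefore blame isolation for removing potentiation that was never available. The evidence is thin and labs differ, so check in group-housed mice first:

1. Record 15 ms test pulses at 0.2 Hz for 30 minutes before and after induction.
2. Compare theta-burst with time-matched controls given only test pulses.
3. Include five minutes of 60 Hz, which should show that the response can change.
4. Subtract the controls' percentage change, averaging electrodes within each mouse, and report a confidence interval.
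5. Test for an isolation deficit only with a protocol that potentiates in the group-housed animals.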